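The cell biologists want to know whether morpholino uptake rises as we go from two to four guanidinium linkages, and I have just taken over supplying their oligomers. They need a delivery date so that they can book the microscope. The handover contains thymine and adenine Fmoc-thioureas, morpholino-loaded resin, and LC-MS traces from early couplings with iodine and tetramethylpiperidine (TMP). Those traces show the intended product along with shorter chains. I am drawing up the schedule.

I should replace TMP with a large excess of N-ethylmorpholine before promising any date. Hindered as it is, TMP diverts the carbodiimide from the morpholino NH into adducts, the predominant side products, and those losses would hit the four-linkage oligomer hardest. The tertiary base cannot trap it permanently, and an ample amount gives better coupling with Fmoc retained.

I will manually treat resin in dichloromethane with iodine, then N-ethylmorpholine, then thiourea, initially using 10–20 equivalents of base per thiourea. That loading is tentative, so I will verify a cleaved sample by LC-MS and schedule from its yield.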